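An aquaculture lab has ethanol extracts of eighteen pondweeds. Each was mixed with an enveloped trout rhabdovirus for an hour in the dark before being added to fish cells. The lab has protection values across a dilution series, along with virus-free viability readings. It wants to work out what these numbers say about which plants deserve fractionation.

Start with what ethanol extracts from green tissue. This usually includes pheophorbide A, a chlorophyll breakdown product that can inhibit enveloped viruses at tens of ng/mL, even with dark incubation.

An extract at dose D with pigment mass fraction f delivers c = D × f. Thus 0.1% at 50 µg/mL gives 50 ng/mL, potentially enough to top a protection ranking unaided.

The pigment alone gives fractional protection P(c) = c^h / (EC50^h + c^h), where EC50 is the half-protective concentration and h is the slope. What remains unexplained is therefore:

excess = measured protection − P(D × f).

Obtain f by HPLC at 650 nm against an authentic standard. Fit the curve from three independent pure-pigment runs with your virus, cells and lighting.

As P approaches one, no room remains for excess, so dilute further. At non-toxic doses, prioritize extracts with over 80% protection and excess beyond the combined measurement and prediction uncertainty. Tannins or synergy could still explain that excess.

Findings differ between labs, so check on your own curve whether these pigment concentrations matter.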